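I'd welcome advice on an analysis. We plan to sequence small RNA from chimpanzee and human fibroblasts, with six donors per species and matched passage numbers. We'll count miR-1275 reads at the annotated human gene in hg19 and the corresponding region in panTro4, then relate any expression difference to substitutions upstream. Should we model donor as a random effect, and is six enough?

Both questions come after an earlier decision, which is to credit a short read to one site in references that lack much of their repetitive DNA. An aligner can pile the output of many missing copies onto whichever match it has, so the count may say little about that site.

Your two assemblies both omit most ribosomal DNA. Differences in the number or activity of those repeats could appear as differences at the annotated gene, and you would attribute them to innocent upstream substitutions. More donors would only strengthen the mistaken association.

Human miR-1275 may have a source besides chromosome 6, since a ribosomal spacer promoter transcript contains it. Whether that supplies mature RNA is contested, with conflicting results among labs, so treat it as a possibility to test in both species.

Search each telomere-to-telomere assembly with the mature sequence. Recount against a full ribosomal unit, the annotated region and housekeeping controls for each species, keeping multimappers and ribosomal reads. Assign a locus only where reads extend into distinguishing sequence. Use pilot variance in total miR-1275 to choose donor numbers, with a donor random effect if you sample each repeatedly. Before interpreting upstream substitutions, delete the hairpin in a line from each species and measure how much mature RNA remains relative to its parent.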